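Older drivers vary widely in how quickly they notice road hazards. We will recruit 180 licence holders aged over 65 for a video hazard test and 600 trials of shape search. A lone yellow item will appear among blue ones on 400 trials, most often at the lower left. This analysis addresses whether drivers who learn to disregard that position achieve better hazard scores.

Drivers whom yellow distracts most have most to suppress, so a simple correlation cannot isolate learning. The 200 all-blue trials will provide our baseline. Splitting correct rare-position trials between the two scores, we will calculate suppression (rare minus lower-left response time) and capture (rare minus baseline). We will present the suppression–hazard correlation both raw and with capture partialled out.

Suppression's reliability may itself rest on several exceptional drivers. We will therefore re-estimate it, and both correlations, omitting anyone whose odd–even scores exceed a squared robust distance of 13.8 under the minimum covariance determinant. Conclusions about learning require the association to persist throughout.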